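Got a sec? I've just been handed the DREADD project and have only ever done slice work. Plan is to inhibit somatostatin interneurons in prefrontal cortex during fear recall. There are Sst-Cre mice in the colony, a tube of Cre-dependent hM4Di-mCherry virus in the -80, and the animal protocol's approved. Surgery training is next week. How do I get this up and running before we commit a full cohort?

I'd run a small expression pilot, prove inhibition in slices, then pilot the behaviour. Allow about three months.

1. Check the virus's serotype, titre and thaw history. AAV5 or AAV8 at around 5 × 10¹² vg/mL is typical. Aliquot at first thaw. Use heterozygous Sst-Cre mice, since homozygotes of the common knock-in have reduced somatostatin, and start breeding now.

2. Choose prelimbic or infralimbic cortex, as they can affect fear oppositely. For prelimbic, start around AP +1.9, ML ±0.3 and DV −2.2 mm from skull at bregma, and practise with dye.

3. Inject four to six adults bilaterally, plus a Cre-negative to check leak. Use 200 to 300 nL per side at 100 nL/min, waiting ten minutes before withdrawal.

4. After three to four weeks, check spread and somatostatin overlap. Stain for mCherry, since the fusion can be dim. Reduce the volume if it spills over, and replace the virus if expression is poor despite good placement.

5. Patch red cells and apply 5 to 10 µM CNO, looking for hyperpolarisation and fewer evoked spikes.

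6. Meanwhile, pilot conditioning in about six uninjected mice. Try three 30-second tones, each ending with a two-second, 0.5 mA shock, and test next day in a new context. Aim for 40 to 60% freezing so you can see a change either way. Habituate them to handling and injections first.

7. Try the full sequence with CNO at 3 mg/kg intraperitoneally, 30 minutes before recall, and check locomotion separately. Deschloroclozapine at 0.1 mg/kg acts faster and avoids conversion to clozapine, if your protocol covers it.

For the cohort, budget roughly 12 to 15 per group, allowing for misses, with mCherry-only littermates getting the same drug. Order that control virus now, set placement exclusions in advance and score blind. Silencing interneurons can provoke seizures, so watch the pilot videos for arrests that could pass for freezing.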